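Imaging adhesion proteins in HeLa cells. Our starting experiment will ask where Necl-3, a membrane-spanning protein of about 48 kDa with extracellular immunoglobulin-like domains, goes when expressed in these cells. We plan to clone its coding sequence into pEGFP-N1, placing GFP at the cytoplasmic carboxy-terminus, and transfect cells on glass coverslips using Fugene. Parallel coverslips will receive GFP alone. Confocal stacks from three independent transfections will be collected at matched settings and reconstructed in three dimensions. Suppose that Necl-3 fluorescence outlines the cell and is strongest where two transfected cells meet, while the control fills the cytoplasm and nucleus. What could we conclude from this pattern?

If this experiment misled you despite a perfect GFP control, the likeliest source would be the fusion itself, since free GFP cannot show what a tag does to Necl-3. The carboxy-terminus of Necl proteins carries a PDZ-binding motif, and adding GFP will probably mask it. That could alter scaffold binding, retention or turnover. To overturn your reading, though, the tag would have to create the surface and contact localisation. Membrane insertion depends on the signal peptide and transmembrane segment, and adhesion on the extracellular domains, all of which remain intact. EGFP dimerises only weakly and, being cytoplasmic, cannot bridge two cells. A damaging tag would more probably trap the protein in the endoplasmic reticulum or weaken its accumulation at contacts, and your pattern suggests neither.

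The other thing soluble GFP cannot reveal is membrane geometry. Two labelled membranes pressed together give roughly twice the signal of one, even without recruitment, and folds can add more. This matters if the enrichment is only about twofold, but it does not affect the surface localisation. Compare each contact with the sum of the two cells' free edges and with contacts onto untransfected neighbours, ideally normalising to a general membrane marker.

You could conclude that Necl-3–GFP reaches the plasma membrane in HeLa cells and is most abundant at contacts between expressing cells, a distribution conferred by Necl-3 rather than GFP. That is what you would expect of an adhesion molecule, and it suggests homophilic binding between cells, particularly if the contact signal clearly exceeds the two-membrane sum. It does not yet prove adhesion or establish where the endogenous protein sits in neural tissue. An aggregation assay with expressing and non-expressing cells would be the natural next step.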